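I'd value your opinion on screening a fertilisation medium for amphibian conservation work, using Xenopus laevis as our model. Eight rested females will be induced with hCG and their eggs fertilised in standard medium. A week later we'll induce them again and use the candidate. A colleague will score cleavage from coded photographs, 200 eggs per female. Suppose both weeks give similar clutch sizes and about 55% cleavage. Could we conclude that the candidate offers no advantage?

Biased scoring is what a referee would usually raise, but coded photographs take care of it.

I would look instead at using each animal as her own earlier control. That assumes she would have performed identically the second time had you changed nothing. If the first collection lowers the quality of the next, the baseline moves, and a real improvement can appear as a flat line. Equal quantities don't rule this out.

Your candidate would be tested entirely on second clutches, which probably start at a disadvantage. Standard medium might have given only about 36% that day, in which case you would be abandoning something useful. You couldn't claim a benefit either, because you would never have measured that baseline.

Rested females induced again after seven days produce about as many eggs as at first, while cleavage should be planned at around two-thirds of its earlier level. The reason is unknown, and the fall is less well established than the stable yield and may be milder, so don't use the factor to correct your data. Divide every clutch between the two media at both sessions, using the same sperm preparation, and compare within each female and day. Use the factor only for supplies: to get the same number of control embryos in week two, inseminate about 300 eggs per medium instead of 200.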